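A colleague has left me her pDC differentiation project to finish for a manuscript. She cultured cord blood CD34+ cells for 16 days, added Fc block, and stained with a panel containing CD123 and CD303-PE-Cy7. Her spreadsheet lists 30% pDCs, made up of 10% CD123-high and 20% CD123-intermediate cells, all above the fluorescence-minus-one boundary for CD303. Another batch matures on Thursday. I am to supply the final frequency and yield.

Fluorescence in the CD303 channel arises wherever the conjugate sticks, whether to CD303, to an Fc receptor, or through its dye. On CD123-intermediate cells in these cultures, much of it can be nonspecific, with CD64 the likely cause. Her Fc block may have left that untouched, and her control had no CD303 antibody in it. Simply changing fluorophores would not be a dependable fix. The possible inflation is (high + intermediate)/high, which is threefold here.

Thursday's essential test is therefore human IgG combined with a commercial blocker.

1. I will divide the harvest among no block, her block, purified human IgG, TruStain FcX, and IgG plus FcX. Because PE-Cy7 is a cyanine tandem, another tube gets IgG plus monocyte blocker.
2. My starting dose will be 2.5 µL of each blocker in 50 µL altogether, with a titration for our IgG. After 15 minutes at room temperature, the antibodies go straight in, with no wash.
3. Inside the live, lineage-negative, CD11c-negative gate, I will tabulate CD303 intensity and percent positive for each CD123 population. The winning condition brings the intermediate cells closest to background while keeping the high cells bright.
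4. If the intermediate staining collapses, I will call those cells CD123-intermediate CD303-negative. If it holds, I will measure CLEC4C mRNA in sorted subsets before believing it. In her old samples, which I cannot restain, I will mark it as unverified and possibly nonspecific.
5. Frequency will be CD123-high cells retaining CD303 divided by live cells. Multiplying that fraction by the viable harvest gives the yield.

A minority of intermediate cells may become CD123-high with another week or so of culture, but that does not let me count them all as pDCs or precursors. The approach has little validation beyond one protocol, and CD64's role is inferred from expression in interferon-primed cells. My own tubes must establish which block works for us.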